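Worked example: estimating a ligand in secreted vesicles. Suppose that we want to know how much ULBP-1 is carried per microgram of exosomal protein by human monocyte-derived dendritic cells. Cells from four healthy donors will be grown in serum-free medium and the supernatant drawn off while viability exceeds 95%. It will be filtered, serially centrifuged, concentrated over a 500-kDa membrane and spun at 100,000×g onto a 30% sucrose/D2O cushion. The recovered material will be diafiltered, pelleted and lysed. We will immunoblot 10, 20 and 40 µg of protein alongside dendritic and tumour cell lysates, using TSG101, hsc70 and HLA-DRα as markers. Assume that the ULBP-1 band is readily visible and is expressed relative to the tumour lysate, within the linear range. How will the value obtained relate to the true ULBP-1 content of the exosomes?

If this value turned out wrong despite good markers and a linear blot, where would I look? My first thought is that the ULBP-1 belonged to cell fragments or aggregates, since TSG101, hsc70 and HLA-DRα show that exosomes are present without proving purity. But high viability limits debris, filtration and serial spins remove large fragments, the membrane and diafiltration remove most soluble protein, and dense aggregates tend to sink through the cushion. A minor surviving contaminant would have to be exceptionally rich in ULBP-1 to supply most of a readily visible band. I think that unlikely, although small plasma membrane vesicles will accompany the exosomes.

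Next I consider the denominator. Serum-free media can contain plenty of albumin, and carryover would lower the signal per microgram while leaving the loading series linear. It would need to make up half the protein to halve the answer. After this much washing I expect a smaller bias, which a total-protein stain would help reveal.

Finally, ULBP-1 is GPI-anchored, so lysis in cold, mild detergent followed by clearing could discard some with the insoluble membranes, unequally between vesicles and cells. The soluble markers would miss that loss. Nothing here specifies such an extraction, and lysing both in SDS avoids it.

I therefore expect the value to be a fair, semiquantitative measure of the ULBP-1 carried by these small vesicles, perhaps slightly lowered by residual foreign protein. I would report it for each donor as ULBP-1 signal per microgram of vesicle protein relative to a microgram of that tumour lysate. Because the lysate's own content is unknown, the ratio does not give nanograms per microgram. For that, I would add a recombinant ULBP-1 standard curve to the same blot.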